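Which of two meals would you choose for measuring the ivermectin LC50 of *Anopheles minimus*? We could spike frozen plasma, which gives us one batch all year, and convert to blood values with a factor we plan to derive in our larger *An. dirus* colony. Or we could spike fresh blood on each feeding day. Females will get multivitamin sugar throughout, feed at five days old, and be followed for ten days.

Your first option calibrates a proxy in one organism and applies it to another. That assumes the error belongs to the proxy alone. If it depends on the organism too, a correction can make matters worse.

Here it would. Plasma makes ivermectin less lethal than whole blood does to *An. dirus*, so your factor would adjust LC50s downward. In *An. minimus*, for no known reason, plasma is more lethal. You would lower an estimate that was already too low and overrate the drug, with perfectly normal controls.

Choose fresh blood, adding one part of drug diluted in AB-positive plasma to 99 parts. Diet effects don't transfer reliably either: continued vitamins inflate the LC50 in *An. dirus*, though not detectably in *An. minimus*. For a schedule suited to both, give 5% multivitamin syrup with 5% sucrose for 48 hours after emergence, then 10% sucrose. This seems to improve control survival with little change in LC50.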